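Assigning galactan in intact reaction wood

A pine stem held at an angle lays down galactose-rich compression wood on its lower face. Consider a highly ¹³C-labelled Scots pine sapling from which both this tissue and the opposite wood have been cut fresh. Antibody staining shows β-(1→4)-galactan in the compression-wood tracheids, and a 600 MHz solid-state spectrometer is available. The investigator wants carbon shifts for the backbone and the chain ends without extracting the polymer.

Galactan in compression wood is fairly rigid and disordered, even in tissue that has never dried. Its broad lines overlap cellulose. The rapidly recycled, direct-polarisation INADEQUATE used for primary walls consequently yields only fragments of an assignment, and neither cross polarisation nor humidification is likely to rescue it.

The remedy is to read each residue from its distinctive C4. Acquire a two-dimensional cross-polarisation proton-driven spin diffusion (CP-PDSD) spectrum of each tissue under identical conditions. Mix for 30 ms, since several hundred milliseconds would admit neighbouring polymers. Extract slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose, and at each position calculate:

difference = compression slice − k × opposite slice

Choose k initially to equalise cellulose C4 at 89 ppm, then vary it and retain peaks whose positions hold. A complete backbone pattern includes C1 near 105 ppm, C2, C3 and C5 at 72–76 ppm, and C6 near 62 ppm.

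Opposite wood has some galactan too, so the difference cannot measure amounts. Experience across species is limited, making the complete pattern an essential check.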